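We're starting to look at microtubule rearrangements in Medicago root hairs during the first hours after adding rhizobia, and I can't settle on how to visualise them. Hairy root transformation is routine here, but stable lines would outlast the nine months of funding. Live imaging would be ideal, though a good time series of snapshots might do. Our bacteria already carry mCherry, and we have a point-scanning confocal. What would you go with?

I'd image live hairy roots on composite plants expressing a green microtubule reporter. You can have material about a month after transformation, and it pairs well with your mCherry bacteria.

1. Use GFP-MAP4-MBD, which has worked well in Medicago root hairs, preferably under a ubiquitin promoter. Try GFP-TUA6 alongside if you need dynamics, though expect more cytoplasmic background. Avoid a DsRed transformation marker, which overlaps with mCherry.
2. Pick moderately dim roots with normally growing hairs, since strong MBD expression bundles microtubules. Each root is an independent event, so aim for about ten per treatment across three batches.
3. Move plants to antibiotic-free, low-nitrogen medium for five to seven days. Covering roots with gas-permeable film lets you revisit hairs undisturbed, and 0.1 µM AVG limits ethylene inhibition.
4. Record a baseline, then add rhizobia at an OD600 of about 0.01 to 0.05, induced overnight with luteolin. Include a mock inoculation, because handling alone disturbs hairs.
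5. Follow hairs that are just finishing growth, which deform most readily. Take short stacks every 5 to 10 minutes with a water objective, scanning 488 and 561 nm sequentially at low power.

If responses are too scattered, 1 nM purified Nod factor gives a more synchronous start. Tubulin immunolabelling at 0, 30, 60, 120 and 240 minutes is your fallback and a useful check on untransformed roots, although hairs are tricky to fix well.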